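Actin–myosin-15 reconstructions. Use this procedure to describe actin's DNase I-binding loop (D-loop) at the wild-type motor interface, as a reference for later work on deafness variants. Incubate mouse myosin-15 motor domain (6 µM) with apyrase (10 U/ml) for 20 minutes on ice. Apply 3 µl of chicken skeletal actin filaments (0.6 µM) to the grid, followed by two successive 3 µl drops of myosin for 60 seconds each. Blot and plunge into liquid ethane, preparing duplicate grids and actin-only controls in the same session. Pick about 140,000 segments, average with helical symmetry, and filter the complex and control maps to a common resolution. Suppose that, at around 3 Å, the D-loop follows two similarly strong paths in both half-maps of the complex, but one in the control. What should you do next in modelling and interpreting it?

A helical reconstruction averages many subunits, so two D-loop paths indicate a mixture among them. The first question is whether that mixture could simply be myosin-bound and bare actin. To give similarly strong paths, roughly half the sites would have to be empty. Here apyrase puts the motor into its tightly binding rigor state, and 6 µM motor is applied twice to only 0.6 µM actin. Near-complete decoration is much more likely. Motor density at the interface comparable in strength to actin would confirm this from the existing map.

The second concern is that one path is noise or misassigned density. Its presence in both independent half-maps argues against noise, while the single path in a control filtered to the same resolution argues against a general processing effect. At about 3 Å, it should be possible to check that both paths leave and rejoin the actin backbone and that neither belongs to a neighbouring myosin loop.

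The next step is to build the D-loop, approximately residues 40–50, as two alternative conformations within one actin model. Start with equal occupancies constrained to sum to one, refine with sound geometry against one half-map, and validate against the other. Occupancies will remain approximate because they trade off against B-factors. Model the control with one conformation, then compare each alternative with it and record its contacts with myosin and the adjacent actin subunit. Focused classification may separate the states, although failure with such a small feature would not refute them.

The supported interpretation is that the D-loop adopts two similarly populated conformations when wild-type rigor myosin-15 is bound, compared with one predominant conformation in bare actin. The average does not reveal how quickly they interconvert or how they are arranged along a filament. Both should be retained in the reference for the deafness variants.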